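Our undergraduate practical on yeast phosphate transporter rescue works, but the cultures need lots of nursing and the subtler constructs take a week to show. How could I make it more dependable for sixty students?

I would have staff prepare all the cultures and give students a spot assay, set up in one session and scored in the next. Most of the nursing usually comes from keeping a phosphate-starved mutant alive, so keep it comfortable until the test itself.

1. Use a conditional host if you can. A transporter null carrying PHO84 under the GAL1 promoter, such as EY917, grows well on galactose and depends on the test construct on glucose. The test gene needs a constitutive promoter, such as ADH1. You can also pregrow the null with 1 mM glycerol-3-phosphate (G3P), an organic phosphorus source it can still use. If you use a pho84 mutant, maintain it on high phosphate.

2. Freeze verified transformants as single-use aliquots in 15% glycerol. Streak them a week ahead and start selective liquid cultures one or two days before class. Repeated subculturing invites suppressors.

3. Hand out cells washed twice in sterile water, starved of phosphorus for four hours and adjusted to an OD600 of 0.5. Thirty pairs can each spot 5 µl of four tenfold dilutions over a printed grid. Include empty vector and PHO84 on every plate, and give everyone a permissive plate to check their pipetting.

4. Find the phosphate level that best separates the subtle constructs. Pilot 0.05, 0.2, 1 and 7 mM at about pH 5.5, and keep the best two. In a full null, weak transporters often show sooner with more phosphate. Also pilot the null's plates with 1 mM G3P, added filter-sterilised after cooling. It supports basal growth, so some weak constructs may show in about three days. Empty vector grows too, so score the advantage over it, and include a G3P-only plate to check that the advantage depends on phosphate. Use phosphate-free base with potassium chloride added, and agarose or purified agar, because ordinary agar contributes phosphate.

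5. Let the timetable absorb the wait. Incubate bagged plates at 30°C, photograph them on days three and five, and refrigerate them when the contrast is best. Keep a staff set for anyone whose plates fail.

If you need a result in one afternoon, try acid phosphatase in a pho84 host grown overnight in high phosphate. Rescue represses the enzyme, so empty vector turns p-nitrophenyl phosphate yellow after an alkaline stop while rescued cells stay paler. It is indirect, so pilot your constructs first. Any that remain marginal are best supplied as photographs to interpret.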